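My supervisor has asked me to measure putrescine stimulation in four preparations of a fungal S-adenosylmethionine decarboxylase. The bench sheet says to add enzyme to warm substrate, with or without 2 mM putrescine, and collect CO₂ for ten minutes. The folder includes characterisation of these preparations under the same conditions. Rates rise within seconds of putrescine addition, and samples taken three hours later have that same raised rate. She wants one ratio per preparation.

Starting with untreated enzyme is the usual approach, and it underestimates stimulation when activation is still developing during the assay. That appears to happen with the T. brucei enzyme, for which I would first give both arms two hours at 37°C. Our preparations, however, reach their final rate within seconds and gain nothing over three hours. Essentially the whole assay will reflect activated enzyme, so preincubation would add nothing. I will follow the bench sheet, subtract blanks and divide each rate with putrescine by its matching rate without.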